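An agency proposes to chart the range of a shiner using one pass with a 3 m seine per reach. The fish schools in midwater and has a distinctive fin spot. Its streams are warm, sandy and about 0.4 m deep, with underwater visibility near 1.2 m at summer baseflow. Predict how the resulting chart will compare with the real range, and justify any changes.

Model answer: The design allows one chance to intercept an agile target. Such designs shrink apparent ranges, because every failed attempt is entered as an absence. Shiners probably flee nets while still within sight, so the chart may omit many inhabited reaches.

Among chub, dace and bass, snorkeling frequently doubles or triples detections relative to this seine. It retains an edge near 1 m visibility, as cloudiness impairs both methods. The evidence covers few species, so the same advantage for this shiner is only a suspicion.

The agency should apply both methods at a subset of reaches, snorkeling upstream at about 2 m per minute before the net disturbs anything. With at least two visits each, it can estimate detection by method. If snorkeling proves better, it should be used wherever visibility exceeds 1 m.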